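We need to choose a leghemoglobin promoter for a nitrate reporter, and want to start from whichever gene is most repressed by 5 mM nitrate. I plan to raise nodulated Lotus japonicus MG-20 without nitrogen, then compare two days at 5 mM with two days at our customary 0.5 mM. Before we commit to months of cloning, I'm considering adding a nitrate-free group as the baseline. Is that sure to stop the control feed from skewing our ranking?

A fold change shows only the repression that has not already happened in the control. In MG-20 nodules raised without nitrate, two days at 0.5 mM can take away roughly one-third to two-thirds of a leghemoglobin transcript, and the share depends on the gene. A gene that responds strongly to your customary dose could therefore look unremarkable in the comparison with 5 mM, and you might clone the wrong promoter.

So yes, your change removes that bias, because the new baseline receives none of the treatment. Run it this way.

1. Keep all plants on nitrogen-free B&D until four weeks after inoculation.

2. Give replicate groups 0, 0.5 or 5 mM KNO₃ for two days. Give another group 5 mM KCl to match the salt in your highest dose.

3. Harvest every group at the same age. Lb1 and Lb2 decline in aging nodules, so a baseline collected earlier would introduce a new bias.

4. Quantify each gene with its own qRT–PCR assay. To tell the nearly identical Lb1 and Lb2 apart, place a primer in the 3′ untranslated region of Lb1 and one in the 5′ untranslated region of Lb2.

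5. Normalize to the geometric mean of two stable reference genes, for example ubiquitin and eIF4A.

6. For each gene and dose, calculate the fraction lost as 1 − (expression at that dose ÷ expression at 0 mM), with its uncertainty. Check whether KCl alone produces a loss.

Keep the 0.5 mM results, since they tell you which candidates respond to small amounts of nitrate. Clone the promoter of the gene with the largest loss between 0 and 5 mM, and if the leading two cannot be separated, take both forward.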